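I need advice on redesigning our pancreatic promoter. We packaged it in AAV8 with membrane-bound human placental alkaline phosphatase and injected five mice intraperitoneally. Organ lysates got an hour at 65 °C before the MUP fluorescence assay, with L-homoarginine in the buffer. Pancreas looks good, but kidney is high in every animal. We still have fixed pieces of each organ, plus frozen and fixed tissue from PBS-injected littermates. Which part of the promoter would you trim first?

Hold off on trimming. Mouse kidney can keep substantial native phosphatase activity through both treatments, so your signal is probably background. Assay several PBS kidneys beside the treated ones, since buffer blanks cannot reveal it. Calculate the treated mean minus the PBS mean, normalized to protein, with a confidence interval. Then stain kidneys from both groups, including a known positive tissue. If activities are similarly high and the kidneys are unstained, exclude kidney from your specificity comparison and explain why. Consider redesign only if staining or reporter mRNA backs up an excess over PBS.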